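When you amplify a whole plasmid or other small DNA circle for sequencing, the usual choice is outward-facing primers, because a close inward-facing pair seems bound to give only its short product. With PrimeSTAR GXL on circles of about 8–11 kb, however, an inward pair spanning about 130 bp gives both the short product and the whole circle plus that overlap. Expect slightly less long product than with outward primers, though that comparison is only rough. Sub-picogram amounts of plasmid suffice, even amid cellular DNA, and the assembled consensus is accurate.

The overlap is the reason to do this. Outward primers overwrite their binding sites and miss any gap between them. The inward pair's long product runs from the forward primer, past the reverse site, around the circle and past the forward site to the reverse primer. By this geometry, it leaves no gap, and each site appears once as primer sequence and once internally. Whether the internal copies preserve variants that mismatch a primer isn't established. If those sites matter, try trimming terminal primer sequence from the reads, and confirm the calls independently.

Why the short product doesn't take over is unknown. The enzyme's high processivity is a possible explanation for the long product, and multimeric templates could also contribute.

This procedure works:

1. Place two inward-facing primers at non-overlapping sites in unique sequence, with their 5′ ends about 130 bp apart.
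2. Per 10 µL, use 1× GXL buffer, 0.25 U enzyme, 200 µM dNTPs, 0.25 µM of each primer and 2–4 ng template DNA.
3. Heat at 98°C for 30 seconds, then run 30 cycles of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes.
4. Expect two bands, and purify the long one from a 0.7% agarose gel.
5. Sequence it, assemble de novo and merge the contigs into one circle.

The long band doesn't prove that the template is circular, because integrated tandem repeats give it too. By geometry, a single linear copy shouldn't give it. Performance with other polymerases, substantially different spacings, or much smaller or larger circles isn't established.

Whatever your circle, first run inward and outward pairs side by side on a dilution series. If neither gives a long band, check the template and try longer extension. If only the outward pair does, use it and cover its primer sites and gap with a separate short PCR. If the inward pair gives a circle-sized band, purify and sequence that.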